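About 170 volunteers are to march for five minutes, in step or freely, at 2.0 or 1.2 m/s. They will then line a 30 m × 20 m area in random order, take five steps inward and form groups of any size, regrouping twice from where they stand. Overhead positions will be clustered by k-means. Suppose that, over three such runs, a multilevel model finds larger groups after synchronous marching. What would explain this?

I picture myself as a volunteer who has spent five minutes matching everyone's steps. I walk to a random place on the boundary, wait, step inward and choose company. Any feeling of togetherness needs to last only a few minutes, which is plausible. The random order separates me from my marching neighbours, and both conditions include both speeds, so neither proximity nor exertion readily explains a synchrony effect.

Could I simply carry a different stride into those five steps? At roughly 0.7 m per step, the crowd's perimeter shrinks from 100 m to about 72 m. A 10% longer stride makes it about 69 m, crowding us only 4% more. That is little when I can then walk to whichever group I like. When we regroup from where we stand, however, I will probably keep some companions, so those rounds count as repeated observations within a run.

I also wonder whether k-means sees the group I joined. With fixed k, mean size is just headcount divided by k, so k must be chosen from the positions by a consistent rule. Merging neighbouring groups could inflate size, but about 3.5 m² per person leaves room for visible gaps, and the overhead positions make this easy to check.

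The likeliest explanation is therefore that marching in step briefly increased affiliation, making people more willing to join and remain in larger groups. The positions would show that behavioural effect, although they would not identify the feeling behind it.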